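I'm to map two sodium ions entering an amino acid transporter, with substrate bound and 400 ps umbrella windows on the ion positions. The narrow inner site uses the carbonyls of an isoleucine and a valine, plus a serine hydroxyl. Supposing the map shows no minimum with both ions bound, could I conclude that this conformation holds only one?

I would be steering the ions and trusting their surroundings to keep up. Any coupled motion that happens about once per window, or less, escapes proper averaging, so a missing well could just reflect where that motion got stuck.

The isoleucine and valine might tilt their carbonyls when they change rotamer. I don't know that they do, but I could end up discarding a real two-ion state. I'll plot torsions window by window for all three residues and flag infrequent or occupancy-linked flips.

Side chains that never meet sodium can still shape its map through the backbone. For a flagged torsion, I'll restrain each rotamer in turn and build separate maps, then calculate the torsional profile at each fixed sodium occupancy. If one rotamer restores the well, two bound ions should shift the balance toward it. I'll argue for a single ion only if no appreciably populated rotamer supports two.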